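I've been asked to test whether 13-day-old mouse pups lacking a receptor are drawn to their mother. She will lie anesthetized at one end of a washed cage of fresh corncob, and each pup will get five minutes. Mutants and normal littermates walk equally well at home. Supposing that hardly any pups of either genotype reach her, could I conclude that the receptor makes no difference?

Most people would worry about weak legs, but equal walking at home puts that aside.

What bothers me is drawing a general negative from one pared-down setting. An ability can go unexpressed when a cue that normally accompanies it is absent. Well-fed Syrian hamsters can sit in the cold for months before hibernating, because food shortage, a strong trigger, is missing. A short experiment would underrate them.

My cage omits the smell of the nest. If both genotypes stay put, their latencies will all hit the cutoff, and I could dismiss a receptor that matters. So no, I couldn't conclude that.

Pups this age may mostly freeze on clean bedding even with their mother there, probably because strange surroundings inhibit movement. I'll spread an even mixture of 30 cc of their own soiled bedding and 100 cc of clean corncob, renewed for each pup. Once a pilot shows that most normal pups arrive, I'll compare genotypes, scoring immobility separately.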